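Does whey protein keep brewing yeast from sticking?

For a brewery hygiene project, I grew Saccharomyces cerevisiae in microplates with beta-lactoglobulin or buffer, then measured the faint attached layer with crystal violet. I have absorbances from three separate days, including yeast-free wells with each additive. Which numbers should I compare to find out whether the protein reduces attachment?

Compare the two yeast groups across days, after subtracting the same blank, yeast-free medium with buffer, from both. Show the yeast-free protein wells minus that blank separately, as an interference control.

Subtracting those protein wells from the treated yeast assumes that protein retains equal dye with and without cells. In bacterial assays, protein alone can stain more than a culture containing it, so this correction can invent a reduction. Whether yeast behaves likewise is uncertain, so look for that pattern in your raw readings. If both yeast groups stain alike, report no detectable change in staining.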